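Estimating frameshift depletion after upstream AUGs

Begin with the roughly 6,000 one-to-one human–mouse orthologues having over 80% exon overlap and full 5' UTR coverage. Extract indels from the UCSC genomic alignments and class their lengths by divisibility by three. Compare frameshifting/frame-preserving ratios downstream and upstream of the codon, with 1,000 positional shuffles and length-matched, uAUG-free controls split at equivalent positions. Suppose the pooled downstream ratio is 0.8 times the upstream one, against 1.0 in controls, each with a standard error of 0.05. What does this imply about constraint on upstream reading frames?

The straightforward reading is that frameshifting indels are depleted by about 20%, relative to frame-preserving ones, downstream of upstream AUGs. The difference from controls is 0.2, with a standard error of about 0.07 if the two estimates are independent. That is roughly 2.8 standard errors, giving a two-sided P near 0.005 and a rough 95% interval of 6–34% depletion. The control value of 1.0 indicates that position within the UTR does not by itself produce the effect.

Gap lengths are inferred by an aligner, and another program might split, merge or move some gaps, changing which are divisible by three. To create this result, however, such errors would have to favour multiples of three specifically downstream of an AUG, and not at equivalent positions in the controls. UCSC genomic alignments use nucleotide scores and gap penalties with no knowledge of codons or reading frames, and the same procedure is applied to both segments and both sets of transcripts. A general preference for certain gap lengths therefore largely cancels in the comparison, while random errors in length would tend to blur a real difference. The choice of aligner could change individual calls but is an implausible source of the pattern.

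The estimate is pooled, so it describes the set as a whole. It could arise from weak constraint on many upstream reading frames or strong constraint on a minority. For scale, it is about what would be seen if one fifth of the downstream sequence tolerated no frameshifts and the rest were indifferent to them. Preserving a frame may serve to maintain either the encoded peptide or the position at which translation stops.

The straightforward reading holds. The result supports modest purifying selection to preserve upstream reading frames since the human–mouse split, with roughly one in five of the otherwise expected frameshifting indels missing.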